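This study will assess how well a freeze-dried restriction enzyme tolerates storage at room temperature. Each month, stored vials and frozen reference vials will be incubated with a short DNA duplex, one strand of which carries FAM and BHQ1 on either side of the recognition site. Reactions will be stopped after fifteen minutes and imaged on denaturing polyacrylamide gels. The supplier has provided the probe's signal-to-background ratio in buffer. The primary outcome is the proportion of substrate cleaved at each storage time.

Every gel will include no-enzyme and inactivated-enzyme controls, together with equimolar intact and exhaustively digested standards. Bands will be assigned by migration and quantified without stain after background subtraction. The brightness factor f will be the digested standard's signal divided by the intact standard's. The outcome will be P/(P + f × S), with P and S denoting product and substrate signals.

Neither the supplier's ratio nor a FRET estimate will substitute for f. Passage through a denaturing gel can remove most BHQ1 quenching, bringing intact probe to within twofold of the product's brightness. Either substitute could therefore exaggerate the remaining substrate severalfold and make sound vials seem weak. Unweighted fractions would overstate cleavage more modestly.

The suspected mechanism, chemical modification of the quencher, is unconfirmed, and no general value of f is established. We will therefore verify our value by plotting P + f × S against cleavage for equally loaded lanes. An upward trend will indicate an underestimated factor, and a downward trend an overestimated factor or sample loss. Either will prompt recalibration before storage times are compared.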